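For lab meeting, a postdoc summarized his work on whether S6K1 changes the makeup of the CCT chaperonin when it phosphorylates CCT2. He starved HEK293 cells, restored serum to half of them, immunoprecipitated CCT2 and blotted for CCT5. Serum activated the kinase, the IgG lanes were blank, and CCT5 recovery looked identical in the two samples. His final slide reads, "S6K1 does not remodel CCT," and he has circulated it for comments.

Pulling down one subunit and probing for another is standard, but it surveys all the chaperonin in the lysate, most of which is unlikely to be in contact with S6K1. If a fraction f is kinase-bound and a proportion d of that loses the partner, the signal declines by roughly f × d. Supposing f were 0.01 and d were 0.8, drastic remodeling would move his band by less than 1%. His result argues against a large buildup of broken complexes, but says little about those on the kinase.

The essential revision is to make S6K1 the bait.

He should first select an antibody to total S6K1 and test which detergents preserve CCT2 recovery, keeping phosphatase inhibitors present. In that pilot, the fraction of input CCT2 recovered divided by the fraction of S6K1 recovered gives a low-end estimate of f. If binding is too brief to capture, this route is closed.

Next he should scale up to milligrams of starved and stimulated lysate and blot the eluates for S6K1, CCT2 and CCT5, imaging the inputs separately. Steady inputs and fresh IgG controls matter because the signals will be weak.

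The deciding comparison is CCT5/CCT2 across conditions. A decrease with constant CCT2/S6K1 points to altered composition, whereas proportional loss of both means reduced binding. A parallel CCT2 pulldown would show whether the effect is confined to the bound pool, and an S6K1 inhibitor would test causation. Any activity assay should include the kinase eluate. The usual substrate knockout control is impractical because CCT2 is essential.

Support for this design comes from limited work on another kinase, so he should replicate carefully. S6K1 might also favor unassembled CCT2, and a shifted ratio would not establish physiological importance. Meanwhile, the slide should read, "Bulk CCT2–CCT5 association is unchanged."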